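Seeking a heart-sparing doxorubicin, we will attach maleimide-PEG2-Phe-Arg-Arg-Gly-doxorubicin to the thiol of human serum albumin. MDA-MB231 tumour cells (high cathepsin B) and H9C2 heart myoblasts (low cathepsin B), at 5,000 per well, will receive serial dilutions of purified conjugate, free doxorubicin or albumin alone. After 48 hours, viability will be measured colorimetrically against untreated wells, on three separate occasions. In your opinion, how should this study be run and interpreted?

Maleimide–thiol links can slowly exchange with thiols in serum-containing medium. However, exchange leaves doxorubicin attached to its peptide and still needing proteolysis, so it is unlikely to distort this 48-hour comparison.

Run the study as planned, matching doses in doxorubicin equivalents, keeping untreated wells subconfluent and subtracting cell-free blanks. For each line and occasion, divide the conjugate's IC50 by that of free drug, which allows for intrinsic differences in sensitivity. Expect lower conjugate potency, since uptake and cleavage take time. A consistently larger ratio in H9C2, with albumin alone harmless, would indicate improved tumour selectivity consistent with cathepsin B activation, and would justify testing cardiac safety in animals.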